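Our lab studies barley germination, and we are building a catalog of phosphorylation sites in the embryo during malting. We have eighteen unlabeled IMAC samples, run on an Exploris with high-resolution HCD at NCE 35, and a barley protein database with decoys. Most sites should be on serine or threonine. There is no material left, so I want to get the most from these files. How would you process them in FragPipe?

Your most important choice is to search phosphate exclusively as labile mass offsets. At NCE 35 it usually falls off serine and threonine, so the standard variable modification looks for fragments that are weak or absent. Offsets can recover around a third more matches.

Resist using both together. The intact candidates in that hybrid search supply little evidence, and offsets alone should give about 15% more matches for unlabeled samples. The lead is only a few percent with TMT, and hybrid draws level at about NCE 25.

1. Load the files and database with your normal enzyme and tolerance settings, then untick phosphorylation under MSFragger's variable modifications.
2. Switch on labile mode and supply offsets of 0, 79.96633, 159.93266 and 239.89899, limited to S, T and Y. Peptides with two or three phosphates need nothing extra, because their total added mass is enough once the groups have left.
3. Turn on delta mass localization and enter −18.01056 as the fragment remainder. This is the shift left after phosphoric acid departs.
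4. Keep the diagnostic ion and peptide remainder fields blank.
5. Leave neutral loss removal enabled, since ordinary dehydration produces the same shift.
6. Have mass shifts reported as variable modifications, validate with Percolator and apply a 1% FDR filter.
7. Run PTMProphet in lability mode, because the search cannot position multiple sites. Exclude the phosphoric acid neutral loss there so that water losses do not count as site evidence.

The chemistry should hold in barley, but these margins rest on limited human data and say nothing about localization accuracy. You can check by searching a few files conventionally, as a hybrid and with offsets only, keeping the FDR and three-phosphate limit fixed. Count unique peptides and confident sites too, since your catalog will probably grow less than the spectrum count, and examine some new matches for convincing backbone and remainder ions.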